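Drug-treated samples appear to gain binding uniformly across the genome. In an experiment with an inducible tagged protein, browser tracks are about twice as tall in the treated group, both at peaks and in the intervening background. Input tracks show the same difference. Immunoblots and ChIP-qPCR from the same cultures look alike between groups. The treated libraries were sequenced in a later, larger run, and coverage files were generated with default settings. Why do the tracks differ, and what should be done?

The tracks almost certainly differ because the treated libraries were sequenced about twice as deeply and the coverage wasn't normalised. Common tools, including deepTools bamCoverage and bedtools genomecov, apply no depth scaling by default. More binding would not raise the input, and the matching immunoblots and ChIP-qPCR also argue against a real gain.

To confirm this, compare the numbers of mapped reads remaining after filtering, which should differ by roughly the same factor as the tracks. Then regenerate all ChIP and input files with identical settings, for example bamCoverage with --normalizeUsing CPM, using the same duplicate handling, mapping quality threshold, blacklist and bin size. View them on a shared, fixed y-axis. The difference should disappear, with no need to resequence.

If some remains, check whether the runs differed in read length or in single versus paired ends, since both affect coverage. Trim and process them to match. Downsampling to equal depth is a useful cross-check and makes peak counts more comparable.

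For differential binding, give raw counts over a common peak set to DESeq2 or edgeR, which account for depth themselves. Treatment is confounded with sequencing run, so validate any subtle changes by ChIP-qPCR, and pool both groups in the same run next time. Depth normalisation can conceal a true global shift, so include spike-in chromatin if that becomes the question.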